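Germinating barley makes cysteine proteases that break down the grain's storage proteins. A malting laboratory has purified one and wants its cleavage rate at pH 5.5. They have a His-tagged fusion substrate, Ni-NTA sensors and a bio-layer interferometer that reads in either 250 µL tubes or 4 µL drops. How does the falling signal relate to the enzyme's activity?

Signal tracks bound mass, so loss rate = cleavage + tag release − rebinding. Acid promotes release. In a tube, freed substrate disperses, inflating the apparent activity. In a drop, net leaching essentially stops, probably because rebinding balances release, leaving cleavage alone.

Therefore, after loading, wash for 60 seconds in a tube and 30 seconds in a fresh drop, expecting a level baseline. Replace that drop with enzyme and take −Δsignal/Δtime over roughly 2 to 10 seconds. Subtract only a drop blank. Supporting evidence is limited, so confirm that this blank stays flat.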